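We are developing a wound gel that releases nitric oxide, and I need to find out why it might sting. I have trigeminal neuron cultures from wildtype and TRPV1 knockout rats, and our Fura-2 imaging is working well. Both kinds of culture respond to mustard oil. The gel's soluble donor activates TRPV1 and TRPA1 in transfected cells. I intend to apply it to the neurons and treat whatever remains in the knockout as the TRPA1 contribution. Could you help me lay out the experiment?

First, add wildtype neurons under acute TRPV1 blockade, because the knockout alone could badly understate TRPA1's contribution. In mouse cultures, deleting TRPV1 can nearly erase TRPA1 responses to the donor SNAP, although blockade largely spares them and strong mustard oil still works. The evidence is thin, and labs using different agonists disagree. Many knockout neurons still respond to lidocaine or hemin, so check your donor in your rats.

1. Pilot both genotypes with five-minute applications. Record amplitude and percentage responding, separating fast from slow onset at about one minute if your latencies support that.
2. In wildtype cells, start 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1 three minutes beforehand. Confirm that each blocker works.
3. If deletion removes a response that BCTC spares and AP-18 blocks, suspect impaired TRPA1.
4. Attempt rescue with 100 µM forskolin plus 50 µM m-3M3FBS for ten minutes, alongside untreated knockout cells. Without double knockouts, use AP-18 to check that any restored response requires TRPA1.

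If deletion and blockade agree in both counts and amplitude, your original comparison is reasonable.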